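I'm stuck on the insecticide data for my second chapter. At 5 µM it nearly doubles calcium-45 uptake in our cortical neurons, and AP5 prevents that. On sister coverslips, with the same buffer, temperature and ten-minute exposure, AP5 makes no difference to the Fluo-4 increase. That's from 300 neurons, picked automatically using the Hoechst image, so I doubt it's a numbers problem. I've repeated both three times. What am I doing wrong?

Probably nothing at the bench. Regions picked from Hoechst measure calcium in and around the nucleus, whereas calcium-45 reports entry across the whole culture, including the dendrites, where most NMDA receptors sit. AP5 could block that entry while leaving a somatic rise driven by store release, which the isotope wouldn't register as uptake.

Reanalyse your existing images first. Enlarge the nuclear masks to cover the cell bodies, exclude those, and measure background-subtracted ΔF/F in the remaining neurites. Use the area under the full ten-minute curve, since uptake accumulates and a peak can miss sustained entry. If AP5 reduces that signal, you have your explanation. If the processes are too dim, repeat a few coverslips at 40x, checking that the neurite mask picks up an NMDA response.

To test the somatic source, apply the insecticide just after switching to calcium-free buffer with 0.5 mM EGTA, and separately after 20 minutes in 1 µM thapsigargin. Store release should survive the first and disappear after the second. Try AP5 against a couple of higher insecticide concentrations too, since stronger influx may show in the somata.

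If the neurites also ignore AP5, check for saturation with ionomycin, and move to Fluo-4FF if there's little headroom. Also, if you perfuse during imaging but do uptake in static wells, try stopping the flow, which may be washing away released glutamate.

For the chapter, judge the uptake block against AP5 alone, which can lower basal uptake. Use your three independent experiments as n, and report both assays, since together they may reveal two separate calcium sources.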